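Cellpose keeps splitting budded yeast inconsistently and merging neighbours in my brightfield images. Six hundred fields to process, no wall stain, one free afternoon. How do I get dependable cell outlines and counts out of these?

I would fine-tune Cellpose on a few corrected fields. First decide how buds count. Outlining every bud with a visible neck separately is usually the most consistent rule.

Spend 20 minutes on ten varied fields, setting the diameter to a typical mother cell's width. Raise the cell probability threshold from 0 towards 1 if masks spill into neighbours. Then correct five to ten fields or crops in the GUI, labelling every cell, and retrain. If training is slow or disappointing, try YeaZ with its brightfield weights, as it was built for budding yeast.

Compare against hand counts on five unseen fields across conditions, aiming for agreement within about 5%. Check overlays too, because splits and merges cancel out. Batch all 600 on a GPU, using Colab if necessary, save the masks, and inspect fields with unusual counts or cell areas.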